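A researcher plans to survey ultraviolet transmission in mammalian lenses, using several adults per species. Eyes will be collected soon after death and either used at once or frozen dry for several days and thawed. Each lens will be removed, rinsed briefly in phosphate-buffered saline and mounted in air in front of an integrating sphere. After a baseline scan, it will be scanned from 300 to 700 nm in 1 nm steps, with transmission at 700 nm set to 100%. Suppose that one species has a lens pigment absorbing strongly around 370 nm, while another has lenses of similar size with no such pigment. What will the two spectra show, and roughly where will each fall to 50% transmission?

I'll follow the pigment first, from the living lens to the holder. It sits within tightly packed fibre cells inside the capsule. A small, soluble pigment could leak during prolonged soaking, but dry freezing provides no bath to carry it away, and a brief rinse reaches little beyond the surface. Several frozen days should cause little chemical change. If the peak absorbance were roughly 2 or more, even losing half would leave only about 10% transmission at best, and likely losses are far smaller.

Next I follow the light, which can be reflected, scattered or absorbed. Freezing could add haze, and because scattering increases at shorter wavelengths, normalising at 700 nm would not remove it completely. However, the sphere collects most forward-scattered light, and the normalisation removes most reflection loss. To imitate the pigment, storage would have to remove most of the near-ultraviolet light while sparing the visible. Mild haze gives a gentle slope instead, so I would expect only a modest shift in the cutoff from a lens that still looks clear.

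Finally, the lens proteins absorb strongly near 300 nm through their aromatic residues, with a tail that matters more in thicker lenses. Since these lenses are of similar size, path length cannot explain a large difference between them.

I therefore expect clearly different spectra, whether the lenses are fresh or thawed. The unpigmented lens should transmit well through the visible and much of the UVA, falling to 50% at roughly 320–350 nm, or somewhat longer if it is large, and approaching zero near 300 nm. The pigmented lens should fall to 50% on the long-wavelength flank of its absorption band, at roughly 410–450 nm depending on pigment concentration, and transmit almost nothing around 370 nm. It may show a small window near 320 nm, between the pigment and protein bands.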